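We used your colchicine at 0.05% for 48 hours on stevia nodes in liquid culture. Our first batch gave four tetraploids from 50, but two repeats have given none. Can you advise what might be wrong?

There may be nothing wrong beyond a low conversion rate. If the repeats were also 50 nodes each, you have four from 150, or about 3%, and at that rate a batch gives none roughly a quarter of the time. My best bet is a marginal treatment.

The next possibility is the buds. Colchicine only acts on dividing cells, so use upper nodes from vigorous shoots three to four weeks old, and give them two or three days on shoot medium first. The third is the solution, particularly if the repeats used stored or autoclaved stock. Make it fresh, filter sterilise it and treat in the dark, handling the powder in a fume hood because it is highly toxic.

Your survival records are the quickest guide. If the repeats grew like untreated nodes, suspect weak solution or inactive buds. If many more died, you may be killing the doubled shoots, so shorten the soak to 24 hours. Mixoploids are worth subculturing twice and retesting. However, a shaken soak with solvent alone can give a few mixoploids and tetraploids in some plants, so even your first four may not all be due to colchicine.

Next time, compare 0, 0.05, 0.1 and 0.2% for 48 hours, with about 50 nodes each across several flasks, matching the shaking and any solvent. Check new leaves by flow cytometry, including the zero dose, and look for a yield clearly above that control. Keep the slow shoots, which are often the doubled ones. If even 0.2% leaves growth unaffected, send us the lot number so we can look into it.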